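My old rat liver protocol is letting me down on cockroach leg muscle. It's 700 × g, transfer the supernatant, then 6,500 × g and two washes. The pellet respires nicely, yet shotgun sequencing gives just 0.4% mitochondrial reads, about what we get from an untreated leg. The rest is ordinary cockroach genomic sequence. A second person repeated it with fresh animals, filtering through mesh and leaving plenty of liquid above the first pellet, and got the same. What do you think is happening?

Most likely, nuclear material, perhaps small or broken nuclei, is escaping both mesh and the 700 × g spin and pelleting at 6,500 × g. In insect muscle, that pellet can be no richer in mtDNA than whole tissue, while the cleaner mitochondria stay in the supernatant you discard. Respiration says nothing about DNA purity, and one cockroach nucleus holds as much DNA as several hundred thousand mitogenomes.

I'd make that a clearing spin:

1. Dissect the muscle from the cuticle and homogenize with a few loose-pestle strokes.
2. Spin at 1,000 × g, then 6,000 × g, keeping the supernatant each time. Collect mitochondria at 13,000 × g (all 10 minutes, 4°C).
3. The best middle force for cockroach is uncertain, so also try 2,000, 4,000 and 8,000 × g.
4. Compare mitochondrial and single-copy nuclear targets by qPCR in the homogenate and every pellet. Choose the best final ratio with enough DNA for a library.

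If most mtDNA is in the first pellet, myofibrils are trapping mitochondria, and a brief trypsin treatment before homogenizing helps.

If you need more purity, add DNase, since intact mitochondria protect their DNA. Resuspend the final pellet in chelator-free isotonic buffer with 5 mM magnesium chloride and 0.1 mM calcium chloride. Give half 100 U/mL DNase I for 30 minutes at room temperature, leaving half untreated. Add EDTA to 20 mM, wash twice at 13,000 × g, and lyse immediately with SDS and proteinase K.

Nuclear copies should collapse while mitochondrial copies hold. Expect total DNA to plummet too, so pool more legs. If both collapse, the membranes are damaged, so homogenize more gently and digest colder.

Should nuclear DNA persist, try a Percoll gradient, or treat gently extracted DNA with exonuclease V, which spares circles.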